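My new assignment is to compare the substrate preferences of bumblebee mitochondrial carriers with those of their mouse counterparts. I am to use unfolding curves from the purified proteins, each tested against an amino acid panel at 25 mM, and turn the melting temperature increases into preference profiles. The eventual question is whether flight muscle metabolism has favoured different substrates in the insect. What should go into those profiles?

These increases arise whenever a compound stabilizes a protein, whether or not it is transported. Glycine and alanine at 10 to 50 mM stabilize carriers with unrelated substrates, so my profiles could show preferences that neither animal has. For each species, I need several carriers with known, unrelated substrates beside the targets, all in one buffer, detergent and lipid. I'll retest hits and glycine in triplicate at 10 and 50 mM, measuring each protein against its own baseline. Only shifts unique to a target, or clearly larger there, will go to transport assays and, if confirmed, into the species comparison.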